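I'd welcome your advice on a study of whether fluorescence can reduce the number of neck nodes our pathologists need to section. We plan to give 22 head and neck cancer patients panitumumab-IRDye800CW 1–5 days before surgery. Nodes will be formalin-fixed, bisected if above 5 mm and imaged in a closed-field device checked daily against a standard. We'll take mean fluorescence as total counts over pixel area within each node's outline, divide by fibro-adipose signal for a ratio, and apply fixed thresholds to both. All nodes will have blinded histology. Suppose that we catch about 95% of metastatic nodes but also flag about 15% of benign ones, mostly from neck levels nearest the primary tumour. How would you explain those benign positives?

Injected panitumumab reaches nodes through the blood, but it also accumulates in the primary tumour and leaks into the surrounding tissue. Unbound antibody and labelled breakdown products then leave through lymphatics. Over one to five days, the first draining nodes can collect this material in their sinuses and macrophages, where the dye can persist after the antibody is degraded. Fixation retains protein-bound dye, and the camera cannot distinguish it from dye bound to metastases. Fat receives no comparable delivery, so the ratio preserves the excess.

Node size enters at imaging. Counts per area rise with thickness because near-infrared light emerges from several millimetres deep. Small nodes or small deposits could therefore look dim, but that causes missed metastases, and 95% sensitivity shows that the loss is limited. Conversely, large reactive nodes near the tumour could look brighter. Bisection and light attenuation restrict this effect, so it probably tips borderline nodes over the threshold without explaining the whole pattern.

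Finally, histology samples only part of each node and could miss small deposits. These would have to be both common and bright to account for 15% of benign nodes, which is unlikely.

The likeliest explanation is real tracer carried by lymph into tumour-free draining nodes, with some contribution from thickness. Near and distant benign nodes of similar thickness should still differ, and fluorescence microscopy should show sinus signal without cytokeratin-positive cells. Flagged nodes would still need sectioning, but about 85% of benign nodes could be spared, at the cost of missing about 5% of metastatic ones.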